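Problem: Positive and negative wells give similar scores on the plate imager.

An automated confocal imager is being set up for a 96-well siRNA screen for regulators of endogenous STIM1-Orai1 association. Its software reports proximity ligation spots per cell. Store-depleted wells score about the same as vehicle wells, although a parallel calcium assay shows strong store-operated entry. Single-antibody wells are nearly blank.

**Possible cause:** Clustering can make spots bigger without making more of them, which a spot counter cannot detect.

**Remedy:** Reanalyse control wells using one fixed threshold, with object splitting and upper size limits disabled. Export each cell's count, integrated intensity and mean spot area (positive area divided by count). Before screening, lock in whichever measure distinguishes depleted from vehicle wells most reliably across independent, equally amplified plates. Counts do respond in some laboratories, and the discrepancy is unexplained, so test all three on your instrument.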